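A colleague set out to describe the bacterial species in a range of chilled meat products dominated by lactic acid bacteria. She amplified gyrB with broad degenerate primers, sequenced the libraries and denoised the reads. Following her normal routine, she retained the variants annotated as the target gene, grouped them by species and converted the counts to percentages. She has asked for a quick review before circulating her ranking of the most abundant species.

Circulated as it stands, the ranking would probably overstate Lactobacillus sakei and Proteobacteria at the expense of Carnobacterium, Leuconostoc and Brochothrix. In those last three, such primers can draw most of their product from the paralogue parE, which her tidy filtering removed. Their counts can fall severalfold, whereas L. sakei loses only about a third and Proteobacteria lose nothing. Converting to percentages cannot repair such uneven losses.

She should restore the excluded variants and identify everything against a joint gyrB and parE reference, drawn from several genomes per species and trimmed to the amplicon. A species' abundance is then its reads from both genes over the sample's reads from both genes. Fear of inflation is no reason to halve the sum, as these species tend, if anything, to remain slightly underestimated.

The size of the loss is inferred from read shares and depends on the PCR, so she should measure parE / (gyrB + parE) per species herself. A mock community and some 16S profiles will help expose remaining bias or missed genera.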